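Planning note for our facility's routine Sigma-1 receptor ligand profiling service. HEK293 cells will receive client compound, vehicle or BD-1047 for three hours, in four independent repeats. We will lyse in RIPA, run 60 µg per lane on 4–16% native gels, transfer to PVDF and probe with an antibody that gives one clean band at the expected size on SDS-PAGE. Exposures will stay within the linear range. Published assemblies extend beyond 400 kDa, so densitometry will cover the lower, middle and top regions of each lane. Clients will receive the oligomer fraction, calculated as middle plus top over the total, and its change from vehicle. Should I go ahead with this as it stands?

We start with what a dark patch on this blot represents: antibody bound to something that migrated to that position after extraction. To call it an oligomer, we need the signal to come from Sigma-1 receptor and its position to reflect how the receptor was assembled in the cell.

Saturation is covered by the linear exposures, and four repeats will show us the scatter. Large assemblies may transfer less efficiently or hide their epitopes, which would distort the absolute fraction, but a consistent bias should preserve the direction of a change from vehicle.

Position is more troubling. This is a membrane protein whose subunits associate noncovalently, and RIPA normally contains deoxycholate and SDS alongside a nonionic detergent. That mixture can pull assemblies apart, moving signal down the lane. Partly unfolded receptor can also aggregate or travel with bound detergent and lipid, moving signal up. A real ligand effect could therefore vanish, while a compound that merely stabilizes the receptor against detergent could appear to promote oligomerization. Vehicle and BD-1047 go through the same extraction, so they cannot tell us which has happened.

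Then we have identity. One clean band on SDS-PAGE establishes specificity among denatured proteins, but the native gel presents folded surfaces and complexes. Because we sum broad regions of a heavily loaded lane, any cross-reactive smear in the upper two counts as oligomer. Published assemblies above 400 kDa make signal there plausible without identifying ours.

Both errors could reproduce perfectly across all four repeats, so as it stands we run a substantial risk of reporting an extraction or detection artefact as pharmacology. We should hold the launch for one pilot, replacing RIPA with a mild detergent such as digitonin. In it, we run knockout lysate to establish which native signal depends on the receptor, and check that the BD-1047 shift agrees in direction with that in cells crosslinked before lysis.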